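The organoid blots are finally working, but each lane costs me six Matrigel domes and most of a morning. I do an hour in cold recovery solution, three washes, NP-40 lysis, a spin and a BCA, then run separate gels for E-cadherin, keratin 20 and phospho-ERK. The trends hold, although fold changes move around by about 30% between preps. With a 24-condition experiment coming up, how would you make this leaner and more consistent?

I would drop the long recovery step and read all three targets from one gel. That hour and the washes lose material and let ERK phosphorylation drift, probably contributing to your 30% spread, which is otherwise fairly ordinary for organoid blots.

1. Pilot one, two and three domes against your current prep. Two may well suffice if you seed evenly from one suspension.
2. Break up domes in ice-cold PBS with phosphatase inhibitors, spin at 300 to 500 g for three minutes, remove the gel layer and wash once. Low-binding tips reduce losses.
3. Lyse in about 40 µl of reducing Laemmli buffer, heat at 95 °C for five minutes and sonicate briefly.
4. Skip the BCA and normalise to histone H3, since residual Matrigel inflates total protein measurements.
5. Use a 26-well gradient gel and cut the membrane near 75 and 25 kDa. Probe the top for E-cadherin, the bottom for H3, and the middle for keratin 20 and phospho-ERK using different host species and fluorescent channels. Add total ERK in a third channel or by reprobing.

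Harvest in randomised batches of six to eight, at a fixed interval after feeding, because fresh EGF activates ERK. Run each biological replicate on one gel with a pooled reference lysate. If Matrigel distorts the lanes, restore 15 minutes of recovery solution with inhibitors.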